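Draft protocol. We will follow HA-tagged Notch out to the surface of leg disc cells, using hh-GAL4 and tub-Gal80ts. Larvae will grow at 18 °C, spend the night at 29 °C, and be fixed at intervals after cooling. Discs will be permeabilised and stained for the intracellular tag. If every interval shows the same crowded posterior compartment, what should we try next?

Comments. Antibody access is the obvious concern, but permeabilisation takes care of that.

The pulse, however, is set by how long a whole tissue takes to become bright. When a repressor is lifted, individual cells can become detectable much sooner, probably because they escape at different times. An overnight wait would let neighbours fill in and mix old protein with new, hiding the movement you want.

In wing discs, just two hours of release gives well-separated positive cells, with Notch still in perinuclear endoplasmic reticulum (ER). Leg discs may behave similarly, but need a pilot.

1. Shift to 29 °C for two hours and fix immediately.
2. Take full-depth stacks at high magnification, judging background from anterior cells.
3. Shorten the pulse if positive cells merge, and lengthen it if none appear.
4. Check that the puncta overlap Calnexin.
5. Chase further larvae at 18 °C for one, two and four hours, adjusting these times to the leg.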